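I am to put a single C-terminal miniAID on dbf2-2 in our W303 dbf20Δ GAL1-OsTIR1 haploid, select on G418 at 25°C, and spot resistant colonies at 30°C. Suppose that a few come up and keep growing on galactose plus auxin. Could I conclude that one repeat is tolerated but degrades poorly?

I would be stacking a tag on a mutation, with no backup protein. Attachments can alter a protein's interactions, sometimes noticeably only in a mutant. Tagged Bgs1, a fission yeast wall enzyme, looks neutral in normal cells yet partly rescues a division mutant.

Here the known effect is harmful. One repeat kills dbf2-2 dbf20Δ cells just as three do, even uninduced, probably by weakening the kinase further. My survivors would likely be mistargeted or suppressed, so I could wrongly blame degradation.

I'll introduce the dominant downstream bypass CDC14-TAB6-1 first, then add three repeats at 25°C and confirm the junctions and dbf2-2 mutations. That strain grows uninduced but stops on galactose with 0.1–0.25 mM auxin. My controls will carry the bypass too.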